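Soybean agglutinin, I read, sticks to chains ending in the sugar GalNAc, and binds poorly once engineered plants add fucose nearby. Lost binding therefore looks like product made. But chains with no GalNAc also escape it, so the yield is overestimated. What I take from this is that a test which several things can pass exaggerates the one I'm hoping for.

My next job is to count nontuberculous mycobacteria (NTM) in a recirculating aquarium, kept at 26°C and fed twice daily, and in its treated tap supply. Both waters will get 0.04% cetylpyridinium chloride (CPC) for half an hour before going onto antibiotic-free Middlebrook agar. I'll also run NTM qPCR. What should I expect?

Surviving CPC is another test that several things can pass, so the total may exceed the target. NTM are my wanted product, and the other bacteria living on fish waste are my side products. I expect higher counts from the tank, and suspect that they'll exaggerate its lead in recovered NTM.

In drinking water, the NTM share can slip from 75% or more at clean taps to below 10% in stagnant, high-background draws. I can't assume those figures for an aquarium, and high qPCR would show only that NTM DNA is plentiful.

I'll use heterotrophic counts to flag likely trouble, plate several volumes, and put at least 10% of colonies, picked randomly, through MALDI-TOF identification. Tank and supply will each be adjusted by their own confirmed fraction before I compare them.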